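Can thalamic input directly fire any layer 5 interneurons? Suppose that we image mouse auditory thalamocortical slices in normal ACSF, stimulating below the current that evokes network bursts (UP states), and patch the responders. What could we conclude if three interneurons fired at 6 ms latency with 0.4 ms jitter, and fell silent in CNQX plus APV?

Antidromic activation is the obvious objection, but such spikes would survive the glutamate blockers. A subtler issue is that the stimulus is capped by one response while being used to test another. Anything needing more than the cap then looks unresponsive. In these slices, UP states often seem to start at lower currents than direct spiking, so gentle stimulation can miss many direct targets. A census would need stronger input, with the network suppressed by high-divalent ACSF.

Our question, however, is whether any such cells exist, and missed cells cannot cancel those found. Latencies below 10 ms and jitter below 1 ms meet the usual monosynaptic criteria. Keep the protocol, and conclude from that result that thalamic input can directly fire some layer 5 interneurons.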